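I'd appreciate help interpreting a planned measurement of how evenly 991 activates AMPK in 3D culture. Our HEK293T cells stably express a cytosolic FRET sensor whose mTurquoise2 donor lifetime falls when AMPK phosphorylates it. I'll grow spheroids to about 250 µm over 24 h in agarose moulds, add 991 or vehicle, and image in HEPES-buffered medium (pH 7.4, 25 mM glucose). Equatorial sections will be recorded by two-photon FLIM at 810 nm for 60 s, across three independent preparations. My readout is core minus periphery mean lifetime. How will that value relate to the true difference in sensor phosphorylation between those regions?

The main question is whether anything besides phosphorylation shifts lifetime between core and rim. Light reaching the core of an equatorial section crosses up to about 125 µm of cells, so that region will be dimmer. Lifetime is largely independent of brightness, however, and pooling photons across each region for 60 s should give ample precision if your fit accounts for background.

Dimming would matter more if autofluorescence became a substantial share of the core signal. As a rough estimate, a 1% excess contribution from something 1 ns shorter-lived would shift the mean by 10 ps, against a plausible sensor response of 100 to 300 ps. You would need several percent to mimic a meaningful gradient. That is unlikely with a well-expressed sensor, since 810 nm excites mTurquoise2 usefully and NAD(P)H only weakly, and flavin emission is comparatively faint.

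An acidic core could also alter FRET by protonating the acceptor, although mTurquoise2 itself is very acid-tolerant. This would require a substantial fall in cytosolic pH, which is unlikely in day-old, 250 µm spheroids in buffered, glucose-rich medium. Any AMPK activation from mild core hypoxia would be real phosphorylation, correctly reported.

Your readout should therefore track the true difference approximately proportionally, with the opposite sign. A positive value means less phosphorylation in the core, a negative value means more, and zero means similar levels. Subtract the vehicle value to isolate the gradient caused by 991, and confirm that lifetime falls overall, so that zero represents an even response.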